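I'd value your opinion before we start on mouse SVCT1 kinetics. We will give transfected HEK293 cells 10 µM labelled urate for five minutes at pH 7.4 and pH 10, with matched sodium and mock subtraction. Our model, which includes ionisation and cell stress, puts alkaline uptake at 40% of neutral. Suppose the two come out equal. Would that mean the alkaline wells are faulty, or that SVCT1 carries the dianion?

Both interpretations treat a calculation as the baseline that an experiment ought to reproduce. When a prediction rests on several untested premises, disagreement cannot tell you which one failed, and it is weak grounds for distrusting the measurement.

Your premises are that uptake follows the bulk monoanion concentration and that alkali impairs the protein or cells. Together they set the expectation more than twofold too low. You could end up discarding good wells, or announcing a new transported species that you haven't demonstrated.

Roughly equal uptake is the result to expect from SVCT1 in a five-minute assay, though small differences haven't been excluded. The explanation is unknown, and equality doesn't establish dianion transport. What it gives you is a way to dissolve more urate.

Put a confidence interval on the alkaline-to-neutral clearance ratio. If the ratio is near one, the cells are intact and uptake is linear, run your series up to 1.5 mM in Krebs–Ringer buffer with 20 mM CAPS at pH 10. Fit the rates without a correction factor. Label the constants as pH 10 values, because matching tracer uptake shows only that Vmax/Km is similar.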